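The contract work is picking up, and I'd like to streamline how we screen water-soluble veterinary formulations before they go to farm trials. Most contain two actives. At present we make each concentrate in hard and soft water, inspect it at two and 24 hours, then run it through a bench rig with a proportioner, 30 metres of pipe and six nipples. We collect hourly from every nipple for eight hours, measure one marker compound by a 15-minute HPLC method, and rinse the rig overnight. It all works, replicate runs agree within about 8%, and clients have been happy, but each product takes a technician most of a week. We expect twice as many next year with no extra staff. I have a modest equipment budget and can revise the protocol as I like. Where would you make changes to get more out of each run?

I'd measure both actives in far fewer samples. One can precipitate or stick to the pipe while the marker reads on target, and neither a uniform-looking concentrate nor good replicate agreement rules that out.

1. Develop one HPLC method for both actives. A short core-shell column can often bring runs down to five to eight minutes on your existing instrument. Until then, report the unassayed active as "not determined" rather than inferring it from the labelled ratio.

2. Screen concentrates before using the rig. Keep both waters, add a 5°C condition, record pH, and assay the supernatant at 24 hours. Return products with either active below about 90% to the client.

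3. Sample the proportioner outlet and last nipple at one, four and eight hours, plus the stock at the start and end. That cuts 48 samples to eight and still separates stock, dosing and pipe losses. Low early readings for both actives suggest the line is still filling, while one staying low indicates selective loss.

4. Replace the overnight rinse with a short flush, validated by a blank for both actives. Take the blank after water has stood in the rig, since deposits can redissolve.

5. Spend the budget on a timed fraction collector and a cooled autosampler if you lack one. A second pipe loop is the better buy if rig availability then limits you.

Before switching, reanalyse old runs using only the last nipple at those three times, then run two or three products under both protocols, including a poor performer. Keep full sampling for suspensions and borderline results.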